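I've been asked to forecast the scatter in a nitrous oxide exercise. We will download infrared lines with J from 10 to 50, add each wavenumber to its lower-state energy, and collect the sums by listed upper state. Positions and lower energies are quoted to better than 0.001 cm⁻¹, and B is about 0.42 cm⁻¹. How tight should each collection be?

Those uncertainties describe the numbers, whereas membership of a collection depends on a catalogue entry with no error bar. Wherever items can be misfiled, the spread may reflect the distance between categories instead of the precision of each item.

With correct branches, I expect agreement to a thousandth of a wavenumber or so. With upper J off by one, I expect strays displaced by about 2BJ, some 25 cm⁻¹ at J = 30, on either side. I could easily mistake them for bad measurements, and enough of them would defeat a median.

My forecast must therefore be conditional. HITRAN2020's main HCN isotopologue has unexplained wrong P/Q/R labels on a large share of otherwise intact lines, and I don't know whether this list does. Before collecting anything, I'll identify each line in its parent list using only lower-state assignment, wavenumber and intensity, and count the conflicting upper labels. Each conflict gets the branch and parity of the allowed, trusted level that matches E″ + ν.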